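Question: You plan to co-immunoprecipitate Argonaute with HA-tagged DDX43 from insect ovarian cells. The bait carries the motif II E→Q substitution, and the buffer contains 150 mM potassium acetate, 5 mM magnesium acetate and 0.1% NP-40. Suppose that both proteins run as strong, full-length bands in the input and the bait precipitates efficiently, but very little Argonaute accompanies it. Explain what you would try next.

Model answer: Poor expression or proteolysis would ordinarily be suspected, but strong, intact bands argue against both. The untested assumption is that preventing an enzyme's reaction makes it cling to its partners. A catalytic substitution is present from the moment the protein folds, and can change what it binds as well as what it does. Neither inactivity nor a firm hold on substrate therefore proves that proteins are trapped.

The substitution here is borrowed from Vasa, where it works. DDX43 E→Q clamps RNA when ATP is available, but loses ATP-independent RNA binding, possibly through a change in conformation, and recovers Argonaute less efficiently than wild type. The faint band could thus lead one to dismiss a real interaction.

I would change to full-length wild type, allow complexes to form in the cells, and attempt to stall them on extraction. I would replace the magnesium with 1 mM EDTA and add no ATP, because hydrolysis depends on magnesium and chelation may prevent release. Binding would last an hour at 4°C, followed by three washes in the same buffer. Evidence for the improvement is limited, and its size is uncertain.

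Since some helicase partners depend on nucleotide whereas others are displaced by it, I would run two further samples, one with 5 mM magnesium acetate and one with magnesium plus ATP or AMP-PNP. I would divide Argonaute signal by recovered bait, choose the greatest enrichment over a negative control, and return to the mutant only if it outperformed wild type in that test.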